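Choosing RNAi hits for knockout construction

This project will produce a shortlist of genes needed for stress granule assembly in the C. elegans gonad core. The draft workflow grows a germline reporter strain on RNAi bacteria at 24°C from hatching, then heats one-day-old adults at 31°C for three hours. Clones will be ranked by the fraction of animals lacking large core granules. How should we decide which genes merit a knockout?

1. Move the whole screen to 20°C from hatching. After rearing at 24°C, over nine in ten animals lack large core granules without any knockdown, so nearly every clone would look like a hit. At 20°C, only about one in ten lacks them.
2. Use a marker visible at 20°C, such as a TIAR-1::GFP knock-in, to remove the need for warm growth.
3. Keep plates at that temperature until the shock. Brief warm spells might weaken the response.
4. Include empty-vector and unheated controls in each batch. A somatic hsp-16.2 reporter cannot validate a batch, because it is induced normally even in warm-reared worms.
5. Stagger the shocks and image immediately. Granules dissolve within about four hours at 20°C, so delayed plates would give false hits.
6. Grade core granules as large, small or absent. Log oocytes separately, since they can respond when cores do not.
7. Rank clones only from batches in which most heated empty-vector animals form large core granules. Make knockouts of the genes whose knockdown repeatedly lowers that fraction.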